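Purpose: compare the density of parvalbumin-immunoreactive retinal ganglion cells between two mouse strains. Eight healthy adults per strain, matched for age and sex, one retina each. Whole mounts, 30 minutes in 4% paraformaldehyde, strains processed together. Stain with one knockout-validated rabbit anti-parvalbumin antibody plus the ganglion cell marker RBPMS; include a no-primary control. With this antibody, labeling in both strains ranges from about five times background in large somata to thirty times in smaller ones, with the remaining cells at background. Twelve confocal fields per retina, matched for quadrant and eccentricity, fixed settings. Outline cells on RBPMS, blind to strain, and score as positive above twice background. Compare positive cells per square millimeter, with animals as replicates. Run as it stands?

The main concern in a threshold-based count is that a strain difference in brightness could masquerade as a difference in cell number. Here, however, the dimmest labeled cells are about five times background in both strains, the negatives sit at background, and the cutoff is twice background. Even a halving of intensity would leave the large, weakly labeled somata positive. Settings that saturated the brightest cells would not change their classification either.

Cell identity is the next question, since some amacrine cells also contain parvalbumin. Outlining on RBPMS excludes them, and confocal sectioning limits signal from overlying axons. A bright neighbor might contaminate an outline, but the remaining cells are reported at background, which argues against meaningful spillover. Knockout validation addresses antibody specificity, while the no-primary control covers autofluorescence and nonspecific secondary binding. The RBPMS antibody's host is unstated, but cross-detection would label every ganglion cell, which does not fit a distinct negative population.

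A short fixation or uneven penetration could in principle lose weak cells. Yet the observed separation gives ample margin, the ganglion cell layer lies near the surface of the whole mount, and processing the strains together prevents a batch effect from following strain.

Sampling matters because ganglion cell density varies steeply across the retina, and matching twelve fields for quadrant and eccentricity deals with that. Strains may also differ in retinal area or total ganglion cell number. That would bear on the explanation for a difference, but would not invalidate the stated endpoint of immunoreactive cells per square millimeter. Scoring is blind, and animals are correctly treated as replicates, with eight per strain able to detect a difference of about 1.5 standard deviations.

I find nothing that would undermine the intended comparison. Run it as it stands.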